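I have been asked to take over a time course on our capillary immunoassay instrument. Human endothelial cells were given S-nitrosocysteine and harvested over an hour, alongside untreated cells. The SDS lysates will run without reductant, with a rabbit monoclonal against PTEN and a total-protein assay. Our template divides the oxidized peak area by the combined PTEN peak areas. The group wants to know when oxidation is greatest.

Capillaries still depend on antibody binding. S-nitrosocysteine can leave PTEN poorly recognized, so oxidized protein could vanish from both peaks and the template would read low. I'll calculate R, the reduced peak divided by total protein, and plot 100 × (1 − R_time/R_untreated).

I'll also split each lysate, free of excess alkylator, among vehicle, 20 mM ascorbate and 20 mM DTT for 30 minutes at 25°C in darkness. Signal restored by DTT alone would support a disulfide. The evidence for poor recognition involves one antibody, so I need this check on ours.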